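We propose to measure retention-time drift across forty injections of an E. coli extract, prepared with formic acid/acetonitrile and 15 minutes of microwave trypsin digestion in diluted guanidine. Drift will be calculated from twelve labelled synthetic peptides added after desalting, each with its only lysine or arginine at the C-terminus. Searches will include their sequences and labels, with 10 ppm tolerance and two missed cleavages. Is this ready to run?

Review: The search imposes a fixed ceiling on a sample likely to exceed it. Such ceilings remove real but atypical cases, which matters whenever the answer depends on them. Rapid bacterial digests can be dominated by heavily miscleaved peptides, and allowing five missed cleavages typically identifies about 2.4 times as many at 1% FDR. Many bacterial peptides will probably be missed here.

None of them enters the drift calculation, however. The twelve standards have no internal cleavage sites, so they qualify under any limit, and a search setting cannot change when they elute. The plan is ready. Keep two missed cleavages, run the forty injections, and plot each standard's retention time against injection order.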